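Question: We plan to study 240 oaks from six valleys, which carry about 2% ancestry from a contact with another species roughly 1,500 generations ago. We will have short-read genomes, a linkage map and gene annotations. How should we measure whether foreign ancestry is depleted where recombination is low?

Best answer: The regions you're comparing package their ancestry in pieces of different sizes, and a method sensitive to size can mistake it for amount. In dopamine transporter imaging, for instance, template scaling and a fixed voxel count make small heads appear to have more binding.

Your low-recombination regions should have the longest, most detectable tracts, so I'd suspect that their depletion could be hidden or reversed.

With Neanderthal ancestry, some callers and thresholds do give a negative fine-scale correlation, probably for that reason. The maps agree poorly at tens to hundreds of kilobases, and well only above several megabases. Establish the oak scale yourself. Use several callers, with both mean posteriors and thresholded calls. Put everything on an even grid, apply Haar wavelets, and find where the maps agree. Test against recombination there, jackknifing over chromosomes and checking gene density.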